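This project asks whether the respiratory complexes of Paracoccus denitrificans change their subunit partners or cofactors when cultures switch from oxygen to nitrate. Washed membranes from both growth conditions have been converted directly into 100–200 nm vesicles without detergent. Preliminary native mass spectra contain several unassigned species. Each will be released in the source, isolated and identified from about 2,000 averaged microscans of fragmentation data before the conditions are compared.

The natural first choice is a glycerol-free liposome buffer with a strong supercharger. However, our membranes carry roughly twentyfold less lipid per protein and aggregate easily, so a failing spray could masquerade as a missing complex. Both conditions will therefore be sprayed at about 300 μg/mL protein in 500 mM ammonium acetate with 5% (v/v) glycerol, which supercharges mildly and stabilizes vesicles. Because that percentage is not optimized, we will first check complex counts and spray lifetime against glycerol-free aliquots at identical settings. Only completed acquisitions will support subunit and cofactor comparisons.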